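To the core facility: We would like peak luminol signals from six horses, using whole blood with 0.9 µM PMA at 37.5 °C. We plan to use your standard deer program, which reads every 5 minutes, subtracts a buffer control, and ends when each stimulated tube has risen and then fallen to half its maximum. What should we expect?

Reply: Moving a program between species can make a leisurely response look like a poor one, but only if it imposes a time limit that the slower animal overruns. Horses are vulnerable to this, since their blood peaks far later than the 10–15 minutes reported for deer. A fixed half-hour run would miss their maximum, which is why timed runs should last at least 90 minutes.

The program you describe has no such limit. It cannot finish while the light is still rising. Expect peaks at around 50–60 minutes, followed by a decline that ends the run. Use the standard program unchanged, and take the peak values it reports.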